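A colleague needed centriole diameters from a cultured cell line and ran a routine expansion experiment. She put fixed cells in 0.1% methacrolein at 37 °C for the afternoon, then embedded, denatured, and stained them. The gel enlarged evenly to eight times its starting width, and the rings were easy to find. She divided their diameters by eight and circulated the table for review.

These diameters are probably well below the true values. An afternoon in methacrolein restrains dense structures, so centrioles reach only about five times their size even when the gel reaches eight. She should repeat the preparation, stopping the anchoring after 7–10 minutes with prompt PBS washes. Even 20 minutes is too long. As that optimum has not been widely tested, she should also measure around 20 end-on rings and divide their mean by an independent native value for the same label. Once that ratio agrees with the gel's, she can reissue the table.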